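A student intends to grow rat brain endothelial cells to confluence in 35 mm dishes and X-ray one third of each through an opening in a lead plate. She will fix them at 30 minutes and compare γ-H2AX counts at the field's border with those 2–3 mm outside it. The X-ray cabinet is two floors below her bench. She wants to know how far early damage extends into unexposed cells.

**1. Where should the dishes spend the 30 minutes, and why?**

They should stay in the cabinet, exactly as they lay during exposure. Moving these monolayers before fixation lowers the distant counts relative to the border, so a trip upstairs would make the early spread look smaller. This happens even though mixing might seem likely to send the signal farther. Dilution of messengers above the cells and a temperature change are possible reasons, but neither has been tested.

She should bring the dishes down early, let them settle and rewarm on a heated stage in CO2-independent medium, irradiate, wait without touching them, and fix them on the spot. Once fixed, they can go upstairs.

**2. Could she carry them live if unirradiated shams came along too?**

No. Shams reveal background staining, which she should subtract in any case. What movement reduces is the response to radiation, and shams have none. They could look perfectly normal while the exposed dishes beside them gave a misleadingly steep profile. Her shams should therefore get the same motionless wait as the other dishes.

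**3. What must she do before carrying dishes for a four-hour endpoint?**

The effect is established at half an hour, and whether it lasts to four hours is unknown. She needs at least three independent runs with carried and still dishes, each with shams, matched for medium, holding conditions and fixation time. Having chosen a distant band and an acceptable difference in advance, she scores coded samples for percent-positive nuclei and subtracts the matching sham, without normalising to the border.

If the groups differ, she stops carrying or reports the bias. If both clearly exceed shams and agree within her margin, she may carry dishes the same way each time. With any other result, she keeps them still and warm until fixed.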